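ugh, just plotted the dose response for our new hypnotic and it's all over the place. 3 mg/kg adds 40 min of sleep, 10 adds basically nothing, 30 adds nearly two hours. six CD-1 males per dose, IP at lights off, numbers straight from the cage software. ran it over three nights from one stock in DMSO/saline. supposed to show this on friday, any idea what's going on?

My best bet is that 3 and 10 mg/kg are both small effects lost in noise, and only 30 is clearly active. With six outbred mice per dose, a 40 minute difference in dark phase sleep can easily be chance. I wouldn't interpret the dip yet.

Check these in order:

- Plot every mouse, ideally as change from its own baseline, with confidence intervals. One or two animals may explain the dip, and IP injections sometimes land in gut or fat. Use hourly bins and a total for the first four hours, since whole night totals can bury a brief effect.
- Color the points by night. If each dose ran on its own night, dose is confounded with room disturbance, injection habituation and stock age. Compare with vehicle from the same night if you have it. Otherwise only a rerun will separate them.
- Remake the dilutions exactly as before and look for cloudiness after they have stood. Compounds often precipitate when DMSO meets saline, making delivery erratic. Check the arithmetic for 10 mg/kg and the final DMSO percentage too, because extra DMSO at the top dose can itself reduce activity.
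- Look at raw traces and any video at 30 mg/kg. Cage software can score a sedated or cold mouse as asleep, so those two hours need an arousal and temperature check, and eventually EEG.

If you can rerun before Friday with adequately washed out or fresh mice, put vehicle and all three doses on each night, randomized, with fresh solutions and matched DMSO, ideally 10% or less. If it precipitates, try a cyclodextrin vehicle. The definitive version is a crossover in eight to twelve mice, habituated to injection, with three or four days between doses.

For Friday, show individual animals without a fitted curve, and say that 30 mg/kg increased software-scored sleep while the lower doses are unresolved. That's a respectable first pass.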